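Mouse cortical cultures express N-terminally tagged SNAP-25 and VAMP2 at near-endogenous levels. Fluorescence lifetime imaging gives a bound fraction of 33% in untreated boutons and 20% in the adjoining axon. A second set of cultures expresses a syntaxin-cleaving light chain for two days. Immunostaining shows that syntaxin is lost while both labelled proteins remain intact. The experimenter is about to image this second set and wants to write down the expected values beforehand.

Question 1. What should the treated shafts and boutons read?

Shafts should approach background, while boutons should remain hotspots at about 33 − 20 = 13%, or slightly more. The shaft value estimates the post-fusion cis pool shared by both regions, and that pool clears during prolonged block. The subtraction assumes even spreading of cis complexes and no docked vesicles in the shaft.

Question 2. Why is zero the wrong prediction when no ternary complex can form?

FRET requires only that the two labelled proteins be close. SNAP-25 and VAMP2 stay associated without syntaxin, probably as binary complexes promoted by the active zone. That mechanism is inferred, and tethering might contribute. These boutons therefore provide neither a zero-binding control nor a measure of release readiness.

Question 3. How could the experimenter distinguish this remainder from an artefact?

Loss of shaft signal, together with the syntaxin staining, argues against incomplete cleavage. Negligible binding in a homotypic pair argues against crowding. Acceptor levels must also match between groups, because the bound fraction rises with them.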